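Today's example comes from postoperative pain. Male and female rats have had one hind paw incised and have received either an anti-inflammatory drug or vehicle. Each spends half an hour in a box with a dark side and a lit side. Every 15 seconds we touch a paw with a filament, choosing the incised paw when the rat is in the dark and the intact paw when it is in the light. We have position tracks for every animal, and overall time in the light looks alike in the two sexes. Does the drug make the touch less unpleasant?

Before you average these rats, ask whether the untreated ones of each sex learned to leave the dark. In mice, one protocol can produce avoidance in males and none in females, while session totals look alike. The evidence for that is limited and may not carry over to rats, so let your own controls tell you. A drug cannot reduce avoidance that never developed, and if half your animals are in that position, pooling costs you about half the effect.

Commit to the steps in advance. First, cut each track into six five-minute bins and plot every rat's percent time in light, by sex and treatment. Avoid cumulative percentages, which are strongly autocorrelated.

Second, subtract each rat's first bin from its last. This shift separates learning from initial preference.

Third, fit the bins with a repeated-measures mixed model containing treatment, sex, bin and their interactions. A sex-by-bin interaction argues against pooling, although small groups can easily miss one.

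Fourth, and this matters most, examine vehicle males and vehicle females separately. Each group should favor the dark overall yet move progressively toward the light. Look at the mean shift, its confidence interval and how many rats rise.

Fifth, if a sex fails, show its data and call its drug effect inconclusive. You have no grounds to drop that sex or say it hurts less. Pool only if both pass and behave similarly.

Sixth, wherever the test worked, estimate the drug-minus-vehicle difference in shift with a confidence interval. A significant rise in controls alone is insufficient.

Seventh, check crossings for sedation, remembering that they can track time in light, and measure withdrawal thresholds, since reduced avoidance may reflect sensory relief.

Next time, pilot each sex with sham and unstimulated controls, and size your groups from that variability. If avoidance fails, try stronger or more frequent stimulation, or prior training confined to each chamber, and validate again.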